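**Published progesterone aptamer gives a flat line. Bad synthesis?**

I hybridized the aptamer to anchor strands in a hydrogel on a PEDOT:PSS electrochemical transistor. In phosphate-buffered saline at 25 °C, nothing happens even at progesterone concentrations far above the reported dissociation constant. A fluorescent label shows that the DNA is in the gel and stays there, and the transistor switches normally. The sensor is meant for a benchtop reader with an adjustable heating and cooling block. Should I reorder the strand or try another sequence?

**Best answer**

Use that block to test the strand you have at several temperatures first. A flat line at 25 °C cannot tell you whether it binds.

The DNA staying in place is no fault, since anchoring by hybridization does not mean that sensing requires release. For an uncharged steroid, the signal comes from the tethered layer changing shape. A thinner layer has greater capacitance and gives less output, while a thicker one gives more output. An aptamer that is already in its binding conformation does neither. Cooling or warming changes its unbound state, so you might find a fall on one side of 25 °C and a rise on the other. Neither fresh DNA nor another baseline would reveal that.

Set the block to 18, 21, 25, 30, 35 and 37 °C in turn, and include the medium your reader will use. At each setting, let the output stabilize and add progesterone from low to high, waiting roughly 15 minutes per addition. Run three replicates plus a nonbinding control, and compare response sizes on a single device.

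Fit every series separately to S = Smax·c/(K + c), with S the signed output change and c the concentration. Allow a negative plateau, Smax. The apparent dissociation constant K may be larger than the solution value.

Keep the aptamer if any practical setting gives a reproducible dose response, whether up or down. Fix the reader at a responsive temperature well away from the silent range, and convert unsaturated readings with c = K·S/(Smax − S), using the fit obtained there. Change sequence only if every usable setting is flat.

For independent checks, nonfaradaic impedance should show gel capacitance changing opposite to output, and titration calorimetry can detect binding directly. A binding enthalpy that barely varies with temperature suggests little rearrangement. Evidence for this pattern is limited to cortisol aptamers, so a rescue is plausible but not guaranteed.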